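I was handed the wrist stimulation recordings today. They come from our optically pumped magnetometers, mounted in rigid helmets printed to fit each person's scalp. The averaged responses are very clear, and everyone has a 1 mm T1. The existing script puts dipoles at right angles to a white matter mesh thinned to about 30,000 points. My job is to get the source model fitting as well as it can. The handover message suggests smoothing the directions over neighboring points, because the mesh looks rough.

What catches my eye is that every direction comes from the white boundary alone, in data clean and stable enough for direction to matter. Columns needn't cross that boundary squarely, whichever sensor records them. Smoothing would buy me around 10° of rotation, as would going back to the dense normals. With conventional MEG resolving roughly 15°, I wouldn't expect either to raise the evidence. Links from white to pial vertices depart from the normals by around 25°, so my effort belongs there.

First I need both surfaces reconstructed with matching vertex indices. I'll thin the white one by deleting vertices, apply the same selection to the pial one, and reuse the faces. I mustn't thin them independently, or I'll be joining unrelated points. For each white position w and pial partner p, I'll leave the source at w, set its direction to (p − w)/‖p − w‖, and rebuild the lead fields.

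Before fitting, I'll align the sign conventions and average atan2(‖a × b‖, a · b) over vertices, where a and b are competing directions. I can't assume that 15° carries over exactly to sensors this close to the scalp. I'll simulate patches with our array and signal-to-noise ratio, tilt the assumed directions about 7° at a time, and note where free energy is 3 worse than under the generating model. Matching the noise level matters more than matching co-registration error.

Then I'll fit the same recordings with every candidate, subtract the existing model's free energy, and keep separate tallies above 3 and below −3. Random-effects family inference will compare direction methods and source surfaces across people. I'll look at the peaks too, since shifts of about a centimeter are plausible.

Support for this is slim and comes from conventional sensors with an empirical Bayesian beamformer. If links win, I can claim better fit, but I won't have measured the columns.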